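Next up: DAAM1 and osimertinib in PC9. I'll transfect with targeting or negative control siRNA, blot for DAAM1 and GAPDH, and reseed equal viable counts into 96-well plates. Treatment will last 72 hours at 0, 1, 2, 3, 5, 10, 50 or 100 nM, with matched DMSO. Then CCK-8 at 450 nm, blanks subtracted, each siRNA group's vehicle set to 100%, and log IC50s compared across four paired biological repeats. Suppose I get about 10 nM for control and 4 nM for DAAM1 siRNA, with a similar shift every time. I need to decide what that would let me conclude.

A lower IC50 could in principle reflect cells that are simply unwell after knockdown. The design largely handles this. Reseeding equal viable counts removes earlier losses, and setting each group's own vehicle to 100% cancels any proportional reduction in growth or CCK-8 signal. Growth rate can still influence a 72-hour IC50, but slower growth usually makes cells look less sensitive, because the vehicle wells gain less on the inhibited ones. Poor health is therefore an unlikely source of a 2.5-fold leftward shift, and severe toxicity would be evident in the raw vehicle absorbances.

The dose spacing is a smaller concern. A value of 4 nM is closely bracketed, while 10 nM falls on a tested dose with a gap above it. That makes the control estimate somewhat less precise, but the curves should visibly separate at 3, 5 and 10 nM. An off-target effect remains possible with any single siRNA, although nothing here specifically suggests one.

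Provided the blot confirms depletion and the paired log IC50 comparison bears out the consistent shift, the straightforward conclusion holds: DAAM1 siRNA makes PC9 cells about 2.5-fold more sensitive to osimertinib in a 72-hour viability assay, lowering the IC50 from about 10 to 4 nM. This supports a role for DAAM1 in limiting the drug response, and a second siRNA or rescue would secure that attribution. It does not distinguish increased death from stronger growth arrest, or demonstrate reversal of acquired resistance, since PC9 is already sensitive.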